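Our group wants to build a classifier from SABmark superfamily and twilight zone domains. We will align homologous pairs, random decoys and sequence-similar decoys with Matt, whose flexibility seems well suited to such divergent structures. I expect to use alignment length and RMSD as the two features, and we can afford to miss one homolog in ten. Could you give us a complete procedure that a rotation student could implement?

The most important choice is which RMSD you use. Bending lowers it greatly for decoys too, and on these domains the bent value separates the classes worse than a rigid value from the same matches. Matt's penalties and 45° junction limit do not prevent this.

1. Reserve some whole superfamilies for testing, so that relatives of your test domains cannot influence tuning. Save untouched copies of all coordinates.

2. Align every homologous and decoy pair with identical settings. Record the residue matches from the bent alignment, before Matt's final pass adds short segments. Call their number N.

3. Discard the fragment transformations. Read the matched Cα positions from the untouched files, because refitting Matt's bent coordinates would preserve the bends.

4. Center both sets of positions and find one Kabsch rotation for all N pairs. Calculate RMSD = √(Σd²/N), where d is the distance between partners after that superposition.

5. Define S = RMSD − mN. A pair is called homologous when S is at or below a threshold.

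6. Scan a range of m values on the training data. At each, find the lowest threshold that accepts at least 90% of homologs, and count the random decoys rejected. Freeze the slope and threshold with the highest count.

7. Apply them to the reserved superfamilies. Report homolog recovery and rejection of each decoy type, including the sequence-similar ones.

8. Inspect the missed homologs for large hinge motions. One superposition cannot fit both sides of such a hinge, and rigid scoring has no established advantage there. If these cases turn up, first try scoring their domains separately.

For every new pair, have the student repeat steps 2 to 5 with the frozen slope and threshold, and use that result as the classification.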